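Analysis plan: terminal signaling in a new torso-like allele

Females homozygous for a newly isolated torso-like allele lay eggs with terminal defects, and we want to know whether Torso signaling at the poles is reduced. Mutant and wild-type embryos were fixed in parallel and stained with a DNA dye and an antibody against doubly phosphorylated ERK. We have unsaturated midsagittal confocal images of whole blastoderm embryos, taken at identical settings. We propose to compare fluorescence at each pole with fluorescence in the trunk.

The pole-to-trunk comparison will go ahead as proposed. Such ratios can mislead when the signal comes from a strongly expressed lipid sensor like GFP:Grp1[PH], which may remain enriched at the poles without Torso activity, possibly by binding other lipids. That situation calls for membrane-to-cytoplasm measurements in single buds, timed to mitosis. Here the signal comes from an antibody to activated ERK, applied after fixation. There is no expressed sensor to redistribute, and polar ERK activation at this stage depends on Torso.

We will select embryos of the same syncytial cycle by nuclear density, with genotype concealed. Regions of fixed size will be placed at the anterior pole, the posterior somatic cortex and the mid-trunk. After subtracting background measured outside the embryo, we will divide each polar mean by the trunk mean.

Each embryo will contribute one ratio per pole. Genotypes will be compared by Mann–Whitney tests, corrected for the two comparisons, and all points will be shown. Lower mutant ratios will be read as reduced terminal signaling.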